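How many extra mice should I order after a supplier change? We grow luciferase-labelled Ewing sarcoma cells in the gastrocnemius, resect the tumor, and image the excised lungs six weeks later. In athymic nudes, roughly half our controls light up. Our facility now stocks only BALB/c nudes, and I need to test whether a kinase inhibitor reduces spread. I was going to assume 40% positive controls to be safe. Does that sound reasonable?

Discounting the old rate is the usual approach, but it assumes that you will still be able to see the metastases. The luminescent fraction is incidence multiplied by detection sensitivity, and sensitivity depends on lesion size. For this model in BALB/c nudes, plan for almost no luminescent lungs, even though 50–60% of controls may carry microscopic deposits. Extra mice cannot rescue an endpoint that is near zero in both arms.

**Make histology your primary endpoint from the start.**

1. Pilot about ten untreated BALB/c nudes, alongside athymic nudes if you can get them.
2. Resect at a matched volume, such as 0.8–1 cm³. A longer wait for surgery warns that lung lesions may be smaller. Don't count on longer follow-up to restore the signal.
3. Image and then fix every lung, however dark and healthy it looks.
4. Read evenly spaced hematoxylin and eosin sections. Record incidence, focus count and lesion size separately, and confirm doubtful foci with a human tumor marker.
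5. Calculate imaging sensitivity as the share of histology-positive lungs that glowed. Cut further levels from negative lungs, and sample more densely if new foci appear.
6. Size the experiment on histological incidence. With control incidence a, treated incidence b and their mean m, 80% power at two-sided 5% significance requires:

   n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)².

Detecting a drop from 60% to 20% takes about 23 evaluable mice per arm, while a drop to 30% takes about 42. Add your usual allowance for surgical losses.

These expectations rest on one cell line, and experience in other labs is mixed. Slower growth is a plausible but untested explanation, and equal incidence between strains is unproven. Let your pilot confirm the assumptions before you place the full order.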